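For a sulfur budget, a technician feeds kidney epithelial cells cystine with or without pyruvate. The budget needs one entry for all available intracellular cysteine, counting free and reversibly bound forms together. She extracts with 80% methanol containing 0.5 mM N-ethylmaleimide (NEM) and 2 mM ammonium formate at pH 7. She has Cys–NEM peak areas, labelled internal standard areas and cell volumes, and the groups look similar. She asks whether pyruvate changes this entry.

1. When would this extraction give a misleading answer?

It would mislead if she wanted free cysteine alone. Pyruvate binds some cysteine reversibly, and NEM draws that portion back out as it consumes the free thiol. A decrease in the free pool could then go unseen. That question would require NEM-free extracts and measurement of cysteine's stable triose phosphate conjugates.

2. Does that concern apply to her budget?

It does not, because her entry includes both free and reversibly bound cysteine. Release during extraction recovers material that she intends to count, so Cys–NEM is the appropriate measurement. The conjugates follow the free pool and would answer a different question.

3. How should she finish the analysis?

She should divide each Cys–NEM area by its internal standard area, normalise to cell volume, and calculate the ratio of the pyruvate mean to the control mean with a confidence interval. A narrow interval around one supports the ordinary reading that total available cysteine has changed little. She can report that result without another extraction.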